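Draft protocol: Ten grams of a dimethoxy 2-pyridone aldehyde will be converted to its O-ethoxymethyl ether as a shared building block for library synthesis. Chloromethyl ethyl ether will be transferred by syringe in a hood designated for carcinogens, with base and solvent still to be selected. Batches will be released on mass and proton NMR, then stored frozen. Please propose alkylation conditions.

Comments: Exposure is the first concern, and the designated hood addresses it. The open step, though, invites a textbook selectivity rule for an atypical electrophile. Which of two atoms reacts depends on both partners, so such borrowing can invert the outcome. Here the customary choice, silver carbonate, can give exclusively N-alkylation, possibly because the chloride is oxocarbenium-like, and your release tests would pass it.

Less polar solvents can also favour nitrogen. Users who later lithiate an attached methylene could see the usual purple but obtain no ketone adduct. Precedent is slim, so begin with a portion.

1. Dissolve it in dry DMF at 0.3 M, without silver.
2. Add 2 equivalents of DIPEA, then 3 of chloride, and stir for 3 hours at room temperature.
3. Add water, extract with ethyl acetate and check the crude ratio, hoping for about 4:1 O:N.
4. Separate on silica, starting with 9:1 hexanes/ethyl acetate.
5. Release only material with its acetal carbon near 91 ppm, rejecting that at 71–78 ppm.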